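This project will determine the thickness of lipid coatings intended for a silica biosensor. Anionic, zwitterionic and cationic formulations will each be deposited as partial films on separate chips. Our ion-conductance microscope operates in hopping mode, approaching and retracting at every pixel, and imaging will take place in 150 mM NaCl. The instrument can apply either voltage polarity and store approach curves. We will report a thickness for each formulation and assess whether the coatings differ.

**Rationale.** Each approach ends at a standoff that is greatest near zero surface charge and smaller for either sign. Reversing polarity roughly mirrors this dependence, so averaged heights retain errors that can reach several nanometres. Equally thick coatings could thus appear different. We will not use polarity averages as thicknesses.

**Primary measurement.** Wherever bilayers stack, we will measure the step between identically charged layers, whose standoffs cancel. Height above silica itself will come from atomic force microscopy (AFM) at about 100 pN or from the following correction.

1. We will image each field at +100 and −100 mV with a 99% setpoint, waiting 2–5 minutes after switching.
2. After levelling and aligning, we will subtract the images. The separation of the histogram peaks gives Δh = h(−100) − h(+100).
3. We will calculate σ_coating − σ_silica ≈ 5.8Δh, in mC/m² with Δh in nm. This factor is specific to our salt and settings, and suits inner radii of 10–50 nm.
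4. We will obtain standoff d(σ, V) from axisymmetric Poisson–Nernst–Planck approach curves spanning ±50 mC/m², with a mesh finer than the Debye length near surfaces. Because standoff scales with radius, we will enter our own pipette's radii and half-angle, taking −25 mC/m² as a typical wall charge.
5. We will record repeated approach curves on bare silica at both biases, in quick succession to limit drift. Matching their standoff difference to the simulation gives σ_silica, and step 3 then gives σ_coating.
6. We will report t = h(V) − d(σ_coating, V) + d(σ_silica, V) alongside both raw heights.

**Verification.** Stacked steps should disappear from the difference image. Agreement between corrected polarities is largely built in and will not count as validation. The approach rests on limited continuous-feedback work with lipids on mica, and hopping mode should behave similarly but is untested. Corrected values will remain estimates until checked against stacked steps or AFM, and we will not interpret differences below about 1 nm.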